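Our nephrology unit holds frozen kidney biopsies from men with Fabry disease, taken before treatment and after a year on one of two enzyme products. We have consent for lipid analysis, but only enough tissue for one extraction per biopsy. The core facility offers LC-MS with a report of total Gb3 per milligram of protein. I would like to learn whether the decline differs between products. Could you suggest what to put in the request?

Request results for individual species, including those with one or two extra ceramide hydroxyls. In Fabry mouse kidney, these forms persist during enzyme treatment while non-hydroxylated Gb3 falls. If patients are similar, the persistent pool will shrink any difference between products in the total. The pattern needs verifying in humans and over a full year, which your paired biopsies allow.

1. Have the core acquire all three classes across roughly C16 to C26, including unsaturated chains. Fix the species list using pooled baseline and follow-up extracts.
2. Quantify against the internal standard, divide by protein, and sum each class per biopsy.
3. Calculate 100 × follow-up/baseline for each class and the total. Check whether the hydroxylated classes stay near 100%.
4. If they do, compare products on the non-hydroxylated follow-up/baseline values, giving the ratio of geometric means and its confidence interval. Write down this rule before seeing the data.
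5. Present the hydroxylated classes separately either way. A decline would be a finding, and persistence means that storage remains.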